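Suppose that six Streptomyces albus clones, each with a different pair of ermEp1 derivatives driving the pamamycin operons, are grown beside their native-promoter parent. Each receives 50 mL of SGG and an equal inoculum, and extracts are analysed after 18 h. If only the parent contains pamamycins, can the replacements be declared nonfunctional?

Differently constructed candidates are being judged at a single point. Any whose working range lies elsewhere will look dead. Thus a DNA-based sensor can be silent at one temperature and respond at another, probably because its folding changes.

Here the point is a culture age. By 18 h the parent has begun producing, whereas a sound but later clone would be discarded as a failure.

Replacing these promoters with nominally constitutive ermEp1 derivatives can shift onset from about 12 h to 24 h and lengthen production by days. Before rejecting a clone, assay it every 12 h for at least 96 h, and onward if product is rising. Measure each promoter's timing and strength by reporter fusion, and judge the balance of each pair from its product yield.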